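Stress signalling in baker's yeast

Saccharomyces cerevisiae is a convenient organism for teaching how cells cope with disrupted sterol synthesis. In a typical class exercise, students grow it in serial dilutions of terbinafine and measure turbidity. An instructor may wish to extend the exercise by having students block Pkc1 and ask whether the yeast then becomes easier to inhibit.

An inhibitor must work in the presence of the drug it accompanies, and selectivity does not guarantee this. In Candida albicans, the relatively selective cercosporamide strengthens two sterol synthesis inhibitors, fluconazole and fenpropimorph, yet can fail with terbinafine. It is even reported to protect hypersensitive mutants against that drug. A class using it might wrongly dismiss Pkc1.

Staurosporine is therefore the better starting point. The supporting evidence is slim and comes from another species, so a preparatory run is necessary. First, identify the largest staurosporine dose allowing about 90% of normal growth. Next, prepare terbinafine dilutions with and without it. After incubation, subtract the medium blank, scale each series to its own terbinafine-free culture, and compare the concentrations needed for 80% inhibition.

Extra growth in the mixture at inhibitory drug levels indicates antagonism. If the inhibitor rescues a hypersensitive strain, replace it. Repeat these checks whenever the antifungal changes. Students should describe sensitization as consistent with a role for Pkc1, since staurosporine has many other kinase targets.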